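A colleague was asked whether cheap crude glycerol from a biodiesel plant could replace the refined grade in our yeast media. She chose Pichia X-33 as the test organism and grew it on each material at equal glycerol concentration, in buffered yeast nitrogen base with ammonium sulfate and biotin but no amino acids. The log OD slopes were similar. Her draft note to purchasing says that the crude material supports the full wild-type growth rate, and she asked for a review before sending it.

The conclusion is premature, because both sets of flasks may have been held back by the same thing. X-33 has a weakened histidine biosynthesis enzyme, His4 C557G, and grows slowly when it must supply all its own histidine. If that sets the pace, a mildly inhibitory feedstock can look as good as a clean one.

She should repeat the assay with filter-sterilized L-histidine present from the preculture onward. At around 5 g/L glycerol, 40 mg/L is a reasonable start. Each grade needs replicate flasks at that dose, at twice that dose and with none. Hourly readings will give µ as the exponential-phase slope of ln(OD) against time. If the double dose is faster, she should raise it again until µ levels off. Only then does µ(crude)/µ(refined) compare the materials at the strain's maximum rate. How much the omission matters on glycerol is uncertain, and 1 − µ(without)/µ(with) will tell her for each grade.

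The words "wild-type" should also go. X-33 inherited more than 70 other mutations from GS115, and supplementation repairs none of them. To make that claim, she should run the assay with Y-11430 (CBS7435).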